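Whenever we make the usual appearance of a thing compulsory, we lose its unusual examples, and the survivors seem to prove us right.

Think of counting Pseudomonas aeruginosa from sewage effluent on an agar where it is supposed to be blue-green. Most real colonies are brownish. To find them, you must admit brown candidates and then confirm them by restreaking.

Or think of malaria parasites that make red cells clump. Consider only proteins unique to the clumping line, and you can reject the true adhesin because other parasites transcribe it faintly. You keep a bystander, possibly displayed beside it. Both rules decide before the informative test is done.

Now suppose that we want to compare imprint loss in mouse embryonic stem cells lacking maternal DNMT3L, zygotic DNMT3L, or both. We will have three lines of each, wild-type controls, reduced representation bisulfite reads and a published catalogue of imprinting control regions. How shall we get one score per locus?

If we make a catalogued address compulsory, we too decide before testing. Imprinted CpGs next door become our brown colonies, our rejected adhesin, and we underreport the loss.

An annotation can split a real region or end too early, sometimes missing almost all its signal. So plot the gaps and 1–2 kb flanks first. Our confirming test is about 50% methylation in wild type with severe loss in the maternal-only mutant. Use that mutant because zygotic DNMT3L loss moderately lowers methylation at many unrelated sites. Merge or extend through CpGs showing the pattern across replicates, and stop where the pattern or coverage ends. Then hold those boundaries constant for all genotypes, and average every adequately covered CpG, significant or not.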